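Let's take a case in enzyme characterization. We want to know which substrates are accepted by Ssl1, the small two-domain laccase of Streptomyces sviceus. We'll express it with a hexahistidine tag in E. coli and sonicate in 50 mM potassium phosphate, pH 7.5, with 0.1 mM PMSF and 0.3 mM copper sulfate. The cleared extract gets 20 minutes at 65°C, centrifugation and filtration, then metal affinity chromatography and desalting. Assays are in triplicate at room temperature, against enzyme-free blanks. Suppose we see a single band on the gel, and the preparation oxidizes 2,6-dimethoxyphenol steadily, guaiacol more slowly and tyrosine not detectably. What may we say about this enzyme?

Let's follow the enzyme through the preparation and ask whether anything could create or hide this pattern. Phosphate at pH 7.5 is mild, and although it can precipitate some copper, the active product tells us that enough reached the copper sites. PMSF targets serine hydrolases and has no obvious target in a laccase. Sonication and filtration may cost us some protein, while imidazole and salt from the column, which can inhibit laccases, are removed by desalting.

We might worry about heating a mesophile's enzyme to 65°C. However, two-domain laccases are compact trimers that commonly tolerate temperatures well above their host's growth range, and aggregated protein leaves in the pellet. Even losing half would lower our yield without changing what the survivors accept. To mislead us, heat would have to create a soluble, active form with different selectivity, which is unlikely.

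Could carried-over copper be doing the oxidation? It can promote phenol oxidation, the histidine tag can bind a little, and our enzyme-free blanks would not contain it. But the 0.3 mM copper goes in before column washing, desalting and dilution into the assay. The remaining traces would need enzyme-like turnover to explain steady oxidation at room temperature. Copper could also activate the host oxidase CueO, but after affinity purification to a single band, that is an unlikely source of the main activity.

The pattern also makes chemical sense. Two electron-donating methoxy groups make 2,6-dimethoxyphenol easier to oxidize than guaiacol, which has one, while tyrosine has none and is a difficult substrate for a low-potential copper site.

We may therefore say that recombinant Ssl1 is active after the heat step and oxidizes both methoxyphenols, with 2,6-dimethoxyphenol the faster under our conditions, comparing rates with each product's extinction coefficient. It shows no detectable activity on tyrosine, which fits a laccase and argues against tyrosinase activity. We should report that ranking with the pH and substrate concentrations used.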